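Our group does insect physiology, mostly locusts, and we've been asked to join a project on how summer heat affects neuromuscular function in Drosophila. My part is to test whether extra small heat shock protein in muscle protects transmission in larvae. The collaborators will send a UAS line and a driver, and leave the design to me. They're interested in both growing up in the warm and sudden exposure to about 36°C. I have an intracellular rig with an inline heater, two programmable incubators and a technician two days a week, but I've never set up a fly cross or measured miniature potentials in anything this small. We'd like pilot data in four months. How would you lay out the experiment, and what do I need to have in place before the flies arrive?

I'd compare three genotypes reared at 25°C and 29°C, recording each during the same acute heat challenge. Use driver crossed to UAS, plus each parent crossed to the background strain, usually w1118. Aim for eight larvae per group, one cell each, coded by your technician. Gal4 is stronger at 29°C and warmth can induce native heat shock proteins, so check expression by western blot at both temperatures.

Judge protection against the driver control. A muscle driver alone can shrink minis and raise quantal content (mean evoked response divided by mean mini), especially after warm rearing. Rear w1118 alongside to measure this offset in your stocks and to check the UAS control for leak. Warm rearing may also limit the synapse's ability to compensate for small minis, so check any release defect at 29°C against the 25°C groups.

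Before the flies arrive, arrange transgenic approval, food, CO2 anaesthesia, a dissecting microscope, Sylgard dishes, 0.1 mm pins, fine forceps and spring scissors. Ask about balancers and request w1118 now for practice. A day in a fly lab will save weeks.

For each cross, use ten virgins and five males, transferring every two days. Females collected within eight hours of clearing a vial at 25°C are virgin, so you'll need to share collections with your technician. Wandering larvae appear in about five days, or four at 29°C.

Record from muscle 6 in segment A3, in HL3 saline with 1 mM calcium, using 15 to 25 MΩ electrodes filled with 3 M KCl. Accept cells at −60 mV or better, with input resistance above 5 MΩ. Minis are around 0.5 to 1 mV, so keep noise below 0.2 mV. Stimulate the cut nerve through a suction electrode, recruiting both axons.

Take two minutes of minis and 20 evoked responses at 22°C, ramp to 36°C over ten minutes, hold for up to 30 while stimulating at 0.2 Hz, then cool. Make time to failure your main outcome. Measure temperature beside the larva, watch for bubbles, and track resting potential to distinguish muscle deterioration from synaptic failure. If impalements won't hold, heat first and impale afterwards.

Spend six weeks practising and expanding stocks, two tuning the challenge on controls, and eight collecting and analysing. Larvae pretreated at 36°C for an hour and rested for 30 minutes make a useful positive control. If time runs short, finish the 25°C groups first.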